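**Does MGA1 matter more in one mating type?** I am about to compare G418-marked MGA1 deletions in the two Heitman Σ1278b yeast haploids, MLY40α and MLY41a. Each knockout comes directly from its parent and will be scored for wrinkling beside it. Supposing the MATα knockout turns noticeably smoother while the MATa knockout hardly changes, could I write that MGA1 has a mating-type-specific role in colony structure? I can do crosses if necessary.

That conclusion would assign to mating type a difference that a second gene can produce. MLY40α has a premature stop in RIM15, 1216G>T, and MLY41a does not. In haploids of this lineage, an MGA1 deletion costs little or no wrinkling until RIM15 is also lost, when the defect becomes distinct. Your supposed pattern could therefore appear with no special role for MGA1 in MATα cells. The stop is the leading suspect for the enhancement in MLY40α, without other variants being excluded.

Mating type does matter too. MATα colonies in this lineage are less wrinkled regardless of RIM15, and some Σ1278b knockouts reverse that order. You need to vary the two factors separately.

1. Sequence across RIM15 position 1216 in the MATα parent and knockout. If both unexpectedly show G, this allele is not your problem and the parental comparison stands. A T in either means you should continue.
2. Replace RIM15 in MLY40α with a hygromycin resistance cassette, so that no unmarked stop enters the cross.
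3. Cross that strain to your MLY41a MGA1 knockout, sporulate and dissect tetrads.
4. Identify MGA1 deletions on 200 mg/L G418 and RIM15 deletions on 300 mg/L hygromycin B. Determine each segregant's mating type with tester strains.
5. For each mating type, keep several segregants of each kind: no deletion, MGA1 deleted, RIM15 deleted and both deleted.
6. Grow them together on yeast extract and peptone agar with 0.5% glucose, and score on the sixth day.
7. Within each mating type, assess the MGA1 defect with and without RIM15. If it is smaller with RIM15 intact, report an interaction and treat that smaller defect as the single-gene effect. If it is unchanged, keep your original result.

Finally, compare the MGA1 effect between MATa and MATα using only segregants with intact RIM15. Claim a dependence on mating type if the difference survives there, and drop the claim if it disappears.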